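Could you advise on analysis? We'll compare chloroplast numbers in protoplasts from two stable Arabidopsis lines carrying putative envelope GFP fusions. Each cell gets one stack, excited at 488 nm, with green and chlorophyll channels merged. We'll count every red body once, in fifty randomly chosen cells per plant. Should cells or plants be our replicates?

Bleaching is hardly a concern with one stack per cell.

Pigments sharing a detection channel can distort results, as when fading wood liquor conceals bacterial growth in density readings. Here, chloroplasts may well add green rims that resemble envelope GFP, and claiming that location would require lifetime or spectral measurements. But the error only matters if your answer depends on what emits the green. One red body counts as one chloroplast, whether its rim is GFP, autofluorescence or absent.

Go ahead with your usual imaging, and use plants as replicates. Average the fifty counts for each plant, then compare the lines using those means.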